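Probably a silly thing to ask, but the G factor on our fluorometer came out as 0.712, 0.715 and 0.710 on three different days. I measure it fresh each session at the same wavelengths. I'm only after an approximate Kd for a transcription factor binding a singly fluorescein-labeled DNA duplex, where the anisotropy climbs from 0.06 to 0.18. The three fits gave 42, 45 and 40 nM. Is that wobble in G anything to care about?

No, that's a very stable G factor. The full spread is about 0.7%, which would shift your anisotropy by only about 0.002, against a binding change of 0.12. Measuring it each session accounts for real drift anyway.

A small error in G also moves the whole curve almost uniformly, so the fitted baseline and plateau absorb it and the Kd barely changes. Your 42, 45 and 40 nM agree well, and ordinary pipetting could easily explain the differences.

Keep doing what you're doing and report a Kd of about 42 nM, or 42 ± 3 nM as the mean and standard deviation of three titrations.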